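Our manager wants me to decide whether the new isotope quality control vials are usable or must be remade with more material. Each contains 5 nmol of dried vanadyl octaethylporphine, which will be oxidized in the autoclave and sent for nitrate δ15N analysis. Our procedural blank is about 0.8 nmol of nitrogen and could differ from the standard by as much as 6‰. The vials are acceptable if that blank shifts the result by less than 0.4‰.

The shift is the blank's share of total nitrogen multiplied by its isotopic offset, so this decision turns on how much pigment becomes nitrate.

If I borrowed a 10% yield for persulfate without irradiation, I would predict 2 nmol of product and a shift of 6 × 0.8/2.8, or 1.7‰. I would then discard good vials. Such low yields appear to belong to recipes with too little base, though that explanation is unproven. In 0.5 M hydroxide, persulfate alone oxidizes this dried compound almost quantitatively. I should therefore expect 4 × 5 = 20 nmol and a worst shift of 6 × 0.8/20.8, or 0.23‰. The batch should pass.

Before releasing it, I will confirm that on a few vials.

First, I make 100 mL of reagent containing 2.0 g of NaOH and 1.35 g of recrystallized potassium persulfate. The 0.05 M oxidant will consume only about a fifth of the base.

Next, I make sure the films are fully dry in their combusted vials, add 1 mL each, tighten the caps and autoclave at 120°C for 55 minutes. Blanks get identical handling.

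Then I determine nitrate by chemiluminescence, subtract the blank and divide by 20 nmol to get recovery. A low value means checking the reagent's alkalinity before worrying about dissolution.

Alongside these, I run splits exposed to ultraviolet light for six hours in minimal dichloromethane and then dried. They need their own blanks because solvent adds nitrogen. Matching recovery and δ15N will justify leaving irradiation out.

Finally, I check that the denitrifier δ15N falls within about 0.4‰ of the elemental analyzer value.

Experience without irradiation is slim and confined to pure standards. My approval will not extend to natural extracts, other metal complexes or much larger loads, which keep the pretreatment until checked separately.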